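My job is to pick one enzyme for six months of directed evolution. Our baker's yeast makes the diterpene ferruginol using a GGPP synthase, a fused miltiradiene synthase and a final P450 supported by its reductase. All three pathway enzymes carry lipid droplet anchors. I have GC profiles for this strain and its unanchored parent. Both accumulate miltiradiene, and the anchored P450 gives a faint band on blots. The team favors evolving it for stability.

Before blaming stability, I need to see that P450 with the droplets to itself. Anchored proteins appear to compete for room, so the other two fusions could explain both the faint band and the leftover miltiradiene. Removing two anchors might achieve what we hope to get from six months of evolution.

First I'll rank the substrates. Miltiradiene is a hydrocarbon and the earlier ones are charged diphosphates, so the P450 leads. Were it close, I would subtract solvation free energy in water from that in triacylglycerol, correct for ionization at cytosolic pH, and favor the most negative result.

Then I need four strains: the parent, the P450 alone facing out, the P450 alone facing in, and the GGPP synthase alone facing out. Inward placement might improve access to miltiradiene but hinder contact with the reductase, so I must measure it. The GGPP synthase needs soluble substrates and shouldn't face inward. The middle enzyme can wait.

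I can make oriented anchors by deleting one arm of a droplet hairpin, preserving the proline and basic residues of the hinge that targeting requires. Each goes on a tolerated terminus. If only our present anchor works, I'll test it on each enzyme individually.

Microscopy will tell me whether the fusions reach droplets. Proteinase K on gently broken cells, followed by blotting, should remove outward cargo and spare inward cargo, though that is indirect evidence.

Finally, I'll combine whichever fusions helped and compare titers with the best single and the parent. Bands that weaken in company would suggest competition, more strongly if oleic acid expands the droplets and restores some product. The evidence is thin and not every lab sees a penalty, so I have to check ours.

I'll choose the evolution target from the winning strain's GC profile. If miltiradiene still piles up there, the P450 becomes a much sounder choice.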